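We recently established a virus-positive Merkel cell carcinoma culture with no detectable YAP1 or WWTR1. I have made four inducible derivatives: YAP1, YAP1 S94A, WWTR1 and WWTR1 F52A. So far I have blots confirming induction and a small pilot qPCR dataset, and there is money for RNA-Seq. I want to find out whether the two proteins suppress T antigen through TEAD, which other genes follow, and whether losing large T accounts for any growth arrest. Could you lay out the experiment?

Make a fifth derivative first, with inducible GFP in the same vector. S94A and F52A can increase T antigen while the wild-type proteins roughly halve it, so using the mutants as baselines would inflate repression. The increase is unexplained and rests mainly on one cell line, so determine its size in your culture.

1. Grow all five lines with and without inducer. Set replicate numbers from your pilot variance, because qPCR can miss a twofold decrease.

2. Harvest RNA around day 3, before viability drops. Measure large T protein, viability and EdU incorporation around day 6. Dissociate enzymatically, since the wild-type proteins cause tight clumping. Expect WWTR1 to suppress growth less than YAP1.

3. Verify that CCN1 rises only with the wild-type proteins. A mutant that leaves CCN1 and growth unchanged may still alter T antigen.

4. Compute L = log2(induced/uninduced) per line. For each protein, report W = L(wild-type) − L(GFP) and M = L(mutant) − L(GFP), each with a two-sided test. Keeping these apart matters most, because the direct comparison gives W − M and hides which construct moved.

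5. Take negative W with zero or positive M as support for TEAD-dependent repression, which need not be direct. Positive M additionally shows mutant activity. Similar shifts suggest TEAD independence or overexpression stress. Check that the blots agree with the RNA.

6. In the RNA-Seq, contrast every construct with GFP, using cutoffs such as a twofold change and adjusted P ≤ 0.05. Drop a wild-type hit only if its mutant moves that gene the same way. Dropping every shared hit would lose real targets that move oppositely.

7. Restore large T from a constitutive promoter, include an RB1-binding-defective version as a control, and confirm by blot that levels hold after induction. With YAP1, anticipate a partial growth rescue that needs RB1 binding, with the clumps remaining.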